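Reading quickly, I'd have called it success: a drug milled with cyclodextrin loses its melting peak, diffracts weakly and shows a shifted infrared band. Yet such a powder can have lost much of its drug, probably through impact heating and shear. None of the three signs establishes that the molecule survived.

Similarly, two DNA damage markers can clear from certain resting repair mutants whose breaks remain, possibly because the signaling behind both falters. What connects these cases is that one unnoticed event can satisfy every test.

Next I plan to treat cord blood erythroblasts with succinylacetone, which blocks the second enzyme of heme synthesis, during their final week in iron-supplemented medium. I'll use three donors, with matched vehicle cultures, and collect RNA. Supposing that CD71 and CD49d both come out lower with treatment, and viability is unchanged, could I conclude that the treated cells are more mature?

I too would have several indirect signs and one intervention capable of altering them all. The inhibitor stands where the milling or repair mutation stood, and maturity is what I haven't examined, like intact drug or mended DNA. In ALAS2-mutant HUDEP-2 cells, both markers fall despite poorer maturation. Chemical inhibition might do the same in every donor, reversing my conclusion.

So I could report lower markers and no more; CD49d doesn't corroborate CD71. Direction must come from nuclear condensation and size on blinded May-Grünwald-Giemsa slides, backed by rescue. The bypass for ALAS2, 5-aminolevulinic acid, lies upstream of my block, so I'll pilot hemin and restage. If treated cells lag, I'll compare their RNA with an earlier, unsorted vehicle harvest that looks no more mature than they do.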